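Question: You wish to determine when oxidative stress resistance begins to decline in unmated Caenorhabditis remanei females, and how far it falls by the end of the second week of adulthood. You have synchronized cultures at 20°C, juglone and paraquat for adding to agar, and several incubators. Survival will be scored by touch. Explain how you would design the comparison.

Model answer: Both the onset and the size of a decline are defined by a maximum whose position is unknown. If the first convenient age is assumed to be that maximum, any subsequent improvement cancels part of the later loss. With an externally applied chemical, changes in intake may shift the curve further.

The convenient age here is day 1. In the related C. elegans, day 1 adults can be more vulnerable to acute juglone than day 12 adults, with the peak near day 3. A role for uptake is untested, and real protection may also build, since resistance at 42°C can rise until about day 6. A similar pattern in C. remanei would make a day 1 comparison understate the decline or reverse its sign. Evidence is inconsistent between labs even for C. elegans, so this is a possibility to test.

I would therefore avoid a lone day 1 baseline. After piloting the dose, I would stagger cultures to reach days 1, 3, 5, 8, 12 and 14 together, timed from the final molt. Three biological replicates of twenty females per age would go onto one fresh juglone batch for hourly scoring. Siblings would face chronic paraquat, piloted at 2–4 mM, and heat. I would report onset and loss from each assay's observed peak, and regard any reversal limited to juglone as a property of that assay.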